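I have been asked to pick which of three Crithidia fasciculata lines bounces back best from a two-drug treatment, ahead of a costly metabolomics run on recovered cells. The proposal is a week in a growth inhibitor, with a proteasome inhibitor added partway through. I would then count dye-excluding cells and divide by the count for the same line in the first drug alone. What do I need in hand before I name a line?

I need to see them grow again. With Leishmania donovani promastigotes, antimony followed by bortezomib can leave the better-staining line mostly failing to regrow within three weeks, while the apparently dead one recovers. Crithidia could fool me similarly, so I should check. I'll wash a few independent cultures per line and treatment, controls included, into drug-free medium, record absolute viable counts and inspect weekly. Blank cultures stay for six to eight weeks in case they are just slow. I'll name the line with the largest fraction growing by day 21.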